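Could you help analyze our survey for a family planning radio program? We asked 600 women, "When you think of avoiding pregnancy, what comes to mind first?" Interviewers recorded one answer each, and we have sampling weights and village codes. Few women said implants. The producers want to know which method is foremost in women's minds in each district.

The usual tally of volunteered answers falls short when estimating use. Naming each method can uncover substantial modern use, sometimes doubling implant and injectable reports. Modern gains can rival traditional gains with all methods counted, and typically exceed them under most-effective-method coding. Results are mixed, so pilot that locally if you ever measure use.

Your outcome, however, is what comes to mind first, which your question captures directly. Go ahead and calculate each answer's weighted share by district, with confidence intervals allowing for village clustering.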